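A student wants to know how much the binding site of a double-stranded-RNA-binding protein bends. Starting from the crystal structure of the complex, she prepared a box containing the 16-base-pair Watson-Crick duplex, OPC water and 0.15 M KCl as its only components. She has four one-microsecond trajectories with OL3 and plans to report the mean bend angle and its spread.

A trajectory arises by repeatedly calculating forces and advancing the atoms a few femtoseconds. After equilibration, a shape appears with probability proportional to exp(−G/RT), where G is its free energy in the model. Frame counts therefore estimate populations, including any bias from the model's balance of solute and water interactions.

That bias can become destructive in RNA-protein complexes. Polarizable O3P with ff19SB/OL3 can disorganize the protein, and OPC can disrupt interfaces and intricate RNA folds over microseconds. Such systems call for contact monitoring and a matched ff14SB/OL3 run in SPC/E before extra motion is believed.

Her box, however, holds only a plain duplex in salt water. It has no protein to unravel, no interface and no tertiary contacts, and simple RNAs are little affected by OPC in this way. The ordinary analysis follows directly.

1. Early frames remember the crystal, so she discards the initial relaxation and makes the routine check that the helix remains paired.
2. Helix ends fray, so she excludes two base pairs at each end.
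3. Bending is a change in axis direction. She fits unit vectors u and v along the two halves of the remaining helix, pointing the same way, and calculates θ = arccos(u · v) for each frame.
4. Frames already occur in proportion to their probability, so they receive equal weight. For N frames, the mean is m = Σθ/N and the spread is s = √[Σ(θ − m)²/(N − 1)].
5. Neighboring frames are correlated, so uncertainty comes from the independent runs. The standard error is the standard deviation of the four means divided by √4.
6. She overlays the four histograms to confirm that they agree, extending the runs if they do not.

She can then report the mean and spread as the model's prediction for the free duplex, keeping her present water.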